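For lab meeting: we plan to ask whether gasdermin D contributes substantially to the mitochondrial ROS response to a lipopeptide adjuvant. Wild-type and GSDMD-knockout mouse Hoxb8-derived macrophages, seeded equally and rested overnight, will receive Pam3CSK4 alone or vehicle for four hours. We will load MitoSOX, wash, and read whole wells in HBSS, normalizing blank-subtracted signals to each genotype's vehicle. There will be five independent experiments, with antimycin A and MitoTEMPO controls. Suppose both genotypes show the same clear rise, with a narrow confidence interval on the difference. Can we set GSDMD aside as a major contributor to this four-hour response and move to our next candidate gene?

Gasdermin D damages membranes, including mitochondrial ones, after cleavage releases its pore-forming fragment. In mouse macrophages, Pam3CSK4 alone signals through TLR2 and TLR1 and primes the inflammasome, but should produce very little cleavage within four hours. Equal responses are therefore biologically expected. This would make the experiment a poor test of GSDMD during inflammasome activation, but the question concerns the adjuvant alone, and adding a second signal would change the response being studied.

A real contribution could be hidden if washing removed pyroptotic wild-type cells with high ROS. With priming alone, however, such death should affect a few percent of cells at most, too few to account for a clear rise measured in the remaining monolayer. Cell number is also unlikely to mislead. Seeding is equal, each genotype's vehicle absorbs differences in overnight attachment or dye loading, and four hours allows negligible differential growth in differentiated macrophages.

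The readout could also flatten a difference if it were saturated or dominated by unrelated fluorescence. Antimycin A tests for room above the adjuvant signal, and MitoTEMPO tests whether the rise reflects mitochondrial oxidants, so the design already covers both. As for sensitivity, if the wild-type signal rose to twice vehicle, losing half the response would leave the knockout at 1.5 times vehicle. An interval that is narrow relative to the rise, across five independent experiments, excludes a gap of that size. Compensation in the knockout remains conceivable, but it would have to closely replace a protein that has little reason to be active here.

With the planned controls behaving as expected, the risk of overlooking a major contribution is small. GSDMD can be set aside for this four-hour Pam3CSK4 response, and work can move to the next candidate gene.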